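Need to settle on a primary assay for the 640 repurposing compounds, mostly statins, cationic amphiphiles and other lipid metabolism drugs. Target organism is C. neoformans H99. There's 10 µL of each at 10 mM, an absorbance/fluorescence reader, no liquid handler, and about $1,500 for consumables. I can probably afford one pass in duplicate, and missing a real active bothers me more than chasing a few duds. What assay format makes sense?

I'd use a 96-well broth growth assay in 5% CO2, read at OD600, screening at 50 µM in duplicate. That fairly high concentration suits your priority, because many repurposed drugs have modest antifungal potency and would be missed at 10 µM.

Use RPMI 1640 with 165 mM MOPS at pH 7.0 and 2% glucose, with about 10,000 cells/mL in 100 µL. Keep the pH consistent, since cationic amphiphiles lose activity in acidic medium, and omit serum and Tween. Incubate at 35°C in a humidified CO2 incubator and read at 48 and 72 hours, shaking first to resuspend the cells. An initial reading lets you subtract compound colour and spot precipitation.

Host-like CO2 can make C. neoformans more sensitive to inhibitors of sterol or fatty acid synthesis, so screening in air could miss real actives. This may not hold for every class in your library, but with one pass I'd put both replicates in CO2.

With a multichannel pipette, mix 2 µL of stock into 198 µL of medium, then transfer 50 µL to each of two plates and add 50 µL of double-strength inoculum. This gives 0.5% DMSO and leaves 8 µL for follow-up. Transfer promptly, as greasy compounds can precipitate in the intermediate plate. At 80 compounds per plate, you need 16 assay plates and eight dilution plates, which should leave over half your budget.

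Use the spare columns for DMSO controls, blanks and amphotericin B at 2 µg/mL, plus fluconazole near its MIC in CO2 to show that you can detect partial inhibition. First run a control plate in CO2 to check for good growth, stable pH, edge effects and a Z′ above 0.5.

Take forward anything giving at least 30% inhibition in either replicate, provided that exceeds control noise. Confirm with an eight-point dilution series in both CO2 and air at the same temperature, then repurchase the best and test mammalian cytotoxicity. Lovastatin and simvastatin are lactone prodrugs, so test their hydrolysed forms before dismissing them.

If the pilot's OD signal is weak, add resazurin near the end and read fluorescence at about 560/590 nm. If spotting fluconazole potentiators matters, add a separate set of plates at a quarter of its MIC using the leftover dilutions.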